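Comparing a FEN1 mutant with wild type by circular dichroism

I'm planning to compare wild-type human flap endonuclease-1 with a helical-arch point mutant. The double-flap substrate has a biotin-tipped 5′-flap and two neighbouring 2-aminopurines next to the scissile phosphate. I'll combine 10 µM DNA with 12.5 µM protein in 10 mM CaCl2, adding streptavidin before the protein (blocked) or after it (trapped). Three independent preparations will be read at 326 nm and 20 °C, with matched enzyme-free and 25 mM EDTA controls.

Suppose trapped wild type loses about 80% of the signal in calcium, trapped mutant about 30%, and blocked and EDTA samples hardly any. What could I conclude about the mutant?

The signal at 326 nm comes from coupling between the stacked 2-aminopurines, so I read its loss as a local rearrangement near the scissile phosphate. FEN1, streptavidin and ordinary bases contribute little there. Calcium permits that rearrangement without appreciable cleavage, and 25 mM EDTA is enough to sequester it.

Could biotin itself obstruct threading or distort the DNA? It would have to affect much of the population to matter, yet wild type loses 80% of its signal on the same tagged substrate. Biotin is also small, sits at the flap tip and is present in the enzyme-free reference, so I would dismiss that concern.

I also wonder what adding streptavidin actually captures. It traps flaps that are already threaded, but blocks any that are not. These micromolar concentrations should saturate binding unless the mutation weakens the normally nanomolar affinity enormously, although bound DNA need not be threaded. To explain the whole difference, the mutant would need roughly 40% of wild type's threaded population. That is possible for an arch mutation, but it would itself be a real defect on the route to the rearranged state.

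I would conclude that the mutant is substantially, but incompletely, impaired in producing the calcium- and threading-dependent DNA rearrangement associated with active-site positioning, giving about 40% of the wild-type response. This supports a role for that arch residue in reaching the reactive conformation. The CD alone does not say whether fewer molecules get there or each is distorted less, nor does it give a cleavage rate.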